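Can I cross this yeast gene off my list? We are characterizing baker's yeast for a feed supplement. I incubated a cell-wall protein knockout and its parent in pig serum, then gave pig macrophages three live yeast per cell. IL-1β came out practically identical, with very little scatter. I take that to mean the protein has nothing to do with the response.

Not yet. Your macrophages might eat more knockout yeast, offsetting weaker stimulation by each one. Measure ingestion and IL-1β for both strains, with and without serum coating. Stain in one color before permeabilization and another afterward, and count yeast bearing only the second as internal.

Counts alone cannot settle this, since yeast also signal from outside and coating may itself dampen release. Either compare both strains with and without cytochalasin D, confirming that ingestion stops, or adjust doses until internal counts match. A deficit at matching counts supports a hidden contribution.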